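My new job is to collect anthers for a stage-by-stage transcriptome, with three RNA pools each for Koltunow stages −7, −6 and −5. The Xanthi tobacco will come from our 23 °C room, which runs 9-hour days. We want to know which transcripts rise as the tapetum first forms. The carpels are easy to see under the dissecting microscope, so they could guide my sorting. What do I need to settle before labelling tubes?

I can't let the carpels choose the tube. In Xanthi grown this way, the inner tapetum develops while the tips are still apart, so a −6 pistil can sit beside −5 anthers. My −6 pool would contain early tapetal RNA, blurring the very change we want. I need three records per bud, covering carpel fusion, inner tapetum and outer tapetum, and that means sectioning. I'll cryosection each bud, stage its anthers on a few stained sections, and collect anther tissue from the adjacent ones, pooling by anther stage only.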